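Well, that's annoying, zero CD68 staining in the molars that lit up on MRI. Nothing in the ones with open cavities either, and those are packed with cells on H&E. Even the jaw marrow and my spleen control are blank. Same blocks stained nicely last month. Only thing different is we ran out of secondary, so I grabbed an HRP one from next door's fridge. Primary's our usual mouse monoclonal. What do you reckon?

My bet is that the borrowed secondary doesn't recognize mouse. A blank spleen means the run failed, so it says nothing about your molars.

1. Read the label. You need anti-mouse IgG that covers your primary's subclass (IgG1 if it's ED1), ideally rat-adsorbed to limit background.
2. If that matches, check the format. Western dilutions are too weak, so try about 1:200. If you normally use biotin or polymer detection, you've also lost amplification.
3. The HRP may be dead from age or azide. Add a microliter to fresh working DAB, which should brown quickly. If it doesn't, test the DAB with another conjugate.

Rerun spleen alone with a proven anti-mouse reagent before spending more molar sections. If it's still blank, try fresh primary and retrieval buffer.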